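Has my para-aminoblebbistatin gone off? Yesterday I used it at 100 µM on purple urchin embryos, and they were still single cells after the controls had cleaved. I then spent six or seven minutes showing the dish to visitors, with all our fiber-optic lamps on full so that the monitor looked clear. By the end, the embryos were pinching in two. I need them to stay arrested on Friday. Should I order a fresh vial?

Suspect the lamps before the vial. Even this supposedly photostable drug can lose its hold after 5–7 minutes of intense white light, so fresh stock could behave identically. On Friday, keep the treated dish under foil and follow timing in solvent controls. Inspect only 200–300 µL samples, briefly and dimly, and discard them afterward. The evidence is qualitative, so confirm the cause by lighting one sample as you did yesterday while another stays dark at the same temperature. If only the lit embryos cleave, your stock is working.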